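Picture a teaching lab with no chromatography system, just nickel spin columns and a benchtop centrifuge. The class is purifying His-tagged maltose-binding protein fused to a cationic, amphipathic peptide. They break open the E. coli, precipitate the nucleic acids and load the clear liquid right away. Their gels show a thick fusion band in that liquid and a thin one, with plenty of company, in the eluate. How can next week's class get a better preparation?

Give the lysate, debris and all, 15 to 18 hours of gentle mixing at room temperature with 0.2% sarkosyl. That is the step to remember. You get there with one part of 2% stock to nine parts of lysate, in Tris and salt buffer with EDTA-free protease inhibitors. Next morning, pellet the debris, filter, load the spin column and wash. Put 0.2% sarkosyl in your 500 millimolar imidazole elution buffer as well, and finish by dialyzing into detergent-free buffer.

I know you were taught to keep things cold and quick. But that habit, like removing nucleic acids, assumes that soluble protein will bind. With these peptides, a large share may run straight through, possibly because the nickel cannot reach the tag. Sarkosyl treatment can turn that into a much richer, purer eluate, and at this concentration proteins can stay folded.

We don't know how much comes from the detergent and how much from the wait, and spin columns need their own check. Have half the class skip the treatment, then compare flow-through blots, band sizes and amylose binding.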